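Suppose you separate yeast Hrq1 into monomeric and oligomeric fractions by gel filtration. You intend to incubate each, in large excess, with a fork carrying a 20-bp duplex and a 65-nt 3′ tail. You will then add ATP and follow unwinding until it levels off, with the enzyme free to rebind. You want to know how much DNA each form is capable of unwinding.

**Would low plateaus show that either form is weak?**

No. Both forms unwind more when they meet ATP before DNA. Expect the planned order to give about half the yield.

**What should you add to the design?**

Preincubate each fraction with ATP and MgCl2 for 5 min at 37 °C, then add fork (finally 100 nM Hrq1, 2 mM ATP, 10 mM MgCl2 and 2 nM fork). Run otherwise identical DNA-first reactions alongside.

**Which plateaus should you compare?**

Report all four with their orders, and compare the fractions using the higher, ATP-first yields.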